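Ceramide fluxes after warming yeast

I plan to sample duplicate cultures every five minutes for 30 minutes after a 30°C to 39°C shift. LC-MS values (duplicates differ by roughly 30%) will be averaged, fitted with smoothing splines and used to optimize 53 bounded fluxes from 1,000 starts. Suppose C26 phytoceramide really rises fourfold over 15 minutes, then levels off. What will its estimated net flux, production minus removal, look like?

I start from mass balance: production minus removal equals the slope of the concentration curve. A fourfold rise adds three starting pools in 15 minutes, averaging 0.2 starting pools per minute.

Could scatter manufacture or hide that pattern? Duplicates differing by 30% leave each mean uncertain by roughly 15 to 20%, or about 0.7 starting pools on the plateau. That can produce sizeable slopes between neighbouring points, but the total rise is around four times larger, and several plateau samples support it. With sensible smoothing, I'd expect noise to shift the peak and add late wiggles without erasing the overall shape.

I also wonder whether 53 fluxes are too many to pin down. Individually they probably are, and 1,000 starts won't cure that. But every good fit must reproduce the same slope, so this difference is constrained even when production and removal separately are not.

I therefore expect a positive net flux during the first 15 minutes, averaging roughly 0.2 starting pools per minute, then falling to about zero, with the spline rounding off the transition. I wouldn't interpret small late oscillations. The plateau means production and removal have rebalanced at a higher concentration, even if both remain fast.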